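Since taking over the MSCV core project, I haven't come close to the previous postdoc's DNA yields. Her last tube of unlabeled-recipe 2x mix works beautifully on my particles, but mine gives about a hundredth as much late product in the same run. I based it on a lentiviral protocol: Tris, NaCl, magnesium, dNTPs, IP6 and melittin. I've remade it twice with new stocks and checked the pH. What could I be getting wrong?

My best bet is that her mix contains ribonucleotides. MSCV cores are MLV cores, and at low dNTP levels they can make very little long DNA without millimolar ribonucleotide, even with IP6. Add 6.7 mM neutralized ATP, final, with 3.3 mM magnesium, and don't raise magnesium to match without testing. CTP also works, but GTP, UTP and extra IP6 stabilize cores without restoring full synthesis. The mechanism is unknown, and the need may vary with the buffer.

Next, your dNTPs may be too low, since MLV reverse transcriptase needs more than the HIV enzyme. Try 0.2, 1 and 2 mM of each, final. Because dNTPs bind magnesium roughly one to one, test each level with magnesium equal to the total dNTP and 1 to 2 mM above it. A large excess can also reduce long products.

Your list also has no reducing agent or carrier protein. Add 2 to 5 mM fresh DTT to keep the enzyme active and 0.1 to 0.5 mg/ml nuclease-free BSA to limit losses on plastic.

The last candidate is permeabilization or core stability. Too little melittin keeps nucleotides out, and she may have used detergent instead. Try a twofold melittin series around your current dose, alongside 0.01 to 0.03% Triton X-100, with particle input fixed. Then compare 20, 40 and 80 µM IP6, watching for precipitation with magnesium. Much more inhibits synthesis.

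The quickest test is one run comparing her mix, yours, a 1:1 blend, yours with ATP, yours with 1 mM each dNTP and 5 mM magnesium, yours with DTT and BSA, and yours with all three changes. Include a no-dNTP control and measure strong-stop and late DNA. Similar early yields with poor late yields point to elongation or core stability, while a drop in both suggests permeabilization or enzyme activity. Neither rules out missing ATP. If the blend works well, yours is probably short of something. A poor blend may just mean diluted ATP, but if the additions also fail, suspect an excess, and lower NaCl to about 50 mM before reducing magnesium and melittin. Run her mix without particles too, since an old tube can pick up amplicon.

Aliquot her remaining mix now, and compare a diluted sample with yours at 260 nm. Nucleotides should dominate that reading, so a few microliters will reveal a large difference. A much higher reading in hers would fit ribonucleotides or extra dNTPs.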